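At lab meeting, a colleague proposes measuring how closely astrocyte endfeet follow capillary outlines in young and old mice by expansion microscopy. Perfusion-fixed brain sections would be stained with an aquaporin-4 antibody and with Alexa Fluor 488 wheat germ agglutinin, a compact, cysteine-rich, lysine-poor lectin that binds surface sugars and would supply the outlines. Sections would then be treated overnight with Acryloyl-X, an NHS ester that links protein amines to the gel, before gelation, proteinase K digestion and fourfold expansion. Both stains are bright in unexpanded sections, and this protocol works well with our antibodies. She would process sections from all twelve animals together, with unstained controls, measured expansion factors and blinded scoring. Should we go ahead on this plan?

Bright staining before expansion tells us that both probes bind. After proteinase K, though, a dye stays only if its piece of protein is tied to the gel. Antibodies manage this because they are large and have many lysines, leaving plenty for Acryloyl-X after dye labelling. Does the lectin have the same margin?

It has few lysines to begin with, and as far as I know these conjugates are normally made by attaching the dye to amines. Some of the available anchoring sites are therefore probably already occupied. Its cysteines will not substitute, since they are paired in disulfides and the reagent targets amines. The lectin is also added after perfusion, so the fixative has not linked it to the tissue, and holding on to a sugar is unlikely to secure it through digestion and washing.

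There is an argument the other way. A compact, disulfide-rich protein may resist the protease, so one anchor could retain the whole molecule. But resistance does nothing for molecules with no anchor, and overnight treatment cannot create more amines. I would call loss of the outline a substantial risk, though far from certain, since results on this lectin's retention differ between labs.

Other concerns seem weaker. Alexa Fluor 488 generally survives gelation well, measured expansion factors address differences in swelling with age, and unstained controls reveal lipofuscin. None of those controls establishes lectin retention, however. With fourfold expansion already diluting the signal about sixty-four times by volume, further loss could leave patchy outlines that look like poor endfoot contact. Processing everything together would expose all twelve animals' sections to that failure at once.

I would hold the full batch and first take a spare young and a spare old section through the exact protocol, imaging the same capillaries before and after, with aquaporin-4 as the internal comparison. If the lectin outlines stay continuous and easy to trace, she can go ahead unchanged. If they fade, she should detect the lectin with an antibody before anchoring, so that the outline is carried by a protein we know this protocol retains.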